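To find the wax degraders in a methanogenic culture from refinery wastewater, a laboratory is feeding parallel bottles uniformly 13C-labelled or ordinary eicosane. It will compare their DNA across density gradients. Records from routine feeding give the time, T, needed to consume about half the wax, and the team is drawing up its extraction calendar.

DNA labelling follows growth, and growth follows substrate consumption, so comparable bottles must have consumed equal fractions. Equal incubation times cannot guarantee this, because fully labelled hexadecane can be degraded many weeks late despite small ordinary isotope effects. Eicosane may behave likewise, though only your own curves can confirm it. Therefore, harvest each treatment when blank-corrected methane reaches half the theoretical yield. If you cannot monitor, take controls at 0.9T, T and 1.15T and labelled bottles at 1.05T, 1.4T and 1.7T, then pair them by conversion measured at harvest.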